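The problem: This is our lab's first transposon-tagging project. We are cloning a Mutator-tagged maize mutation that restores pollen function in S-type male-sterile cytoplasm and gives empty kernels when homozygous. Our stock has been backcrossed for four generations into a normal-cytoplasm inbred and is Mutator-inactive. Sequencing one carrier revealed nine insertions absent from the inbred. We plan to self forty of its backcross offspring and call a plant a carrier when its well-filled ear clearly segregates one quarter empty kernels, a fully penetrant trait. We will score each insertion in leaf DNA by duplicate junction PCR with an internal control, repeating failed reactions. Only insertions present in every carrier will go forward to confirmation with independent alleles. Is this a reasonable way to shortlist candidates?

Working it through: The shortlist depends on whether the causal insertion could be missing from a plant scored as a carrier, because a single such plant would eliminate it.

Selection on pollen is the first possibility. Restoration in S cytoplasm acts in the individual pollen grain, so in that background only mutant pollen would function, and a selfed heterozygote would give about half empty kernels. This stock has normal cytoplasm, where both pollen classes should function, making one quarter the appropriate expectation. Reduced transmission might cause some carriers to go uncalled, but that would only shrink the sample, since insertions are not required to be absent from the remaining plants.

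The transposon could also undermine its own tag. An active element can excise in leaf tissue or generate new kernel mutations, and either could separate phenotype from junction. The stock is inactive, so both are unlikely. Silencing can suppress the phenotypes of some Mutator alleles, but this trait is fully penetrant in the material being scored. A second, pre-existing empty-kernel mutation is conceivable, although four backcrosses make an unlinked one unlikely to have persisted, and plants carrying both would stand out with nearer seven sixteenths empty kernels.

Scoring errors are the remaining route. Poor pollination or stress can mimic empty kernels, but the requirement for a well-filled, clearly segregating ear guards against that. Leaf DNA represents the same plant whose genotype the selfed ear reveals. Duplicate reactions, an internal control and repeats of failures make a false absence improbable.

Forty offspring should include about twenty carriers. An unlinked insertion has roughly a one in a million chance of appearing in all twenty, while the causal insertion should appear in every one. Closely linked passengers may survive, particularly after backcrossing, but the independent alleles are there to distinguish them. If sequencing missed the causal lesion, the result would be an empty shortlist or candidates that fail confirmation.

The plan is reasonable and very likely to retain the causal insertion if it is among the nine. It should go ahead as written.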